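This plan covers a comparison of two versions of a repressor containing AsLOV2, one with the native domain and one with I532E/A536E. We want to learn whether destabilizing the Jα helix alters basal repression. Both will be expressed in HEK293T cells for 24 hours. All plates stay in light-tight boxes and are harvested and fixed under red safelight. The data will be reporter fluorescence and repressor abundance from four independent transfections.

Under hours of blue light, supposedly locked mutants such as I532E/A536E and C450V can keep switching, and Q513L becomes the preferred dark-state control. Laboratories differ on this, so any illuminated follow-up would need its own light-versus-dark check.

These cultures receive no blue light, leaving nothing to drive residual switching. We will therefore use I532E/A536E as planned. We will subtract plain-cell autofluorescence, calculate the mutant-to-parent ratio for each transfection, and report its geometric mean and confidence interval alongside protein abundance. The result will describe the substitutions' effect in darkness.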